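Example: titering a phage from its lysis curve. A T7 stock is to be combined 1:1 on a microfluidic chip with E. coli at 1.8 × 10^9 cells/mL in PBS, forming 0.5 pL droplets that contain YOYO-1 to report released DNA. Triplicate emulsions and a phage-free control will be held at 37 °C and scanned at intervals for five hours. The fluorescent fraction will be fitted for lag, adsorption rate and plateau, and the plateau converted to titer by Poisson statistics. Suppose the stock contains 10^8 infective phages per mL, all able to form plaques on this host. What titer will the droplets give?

At first sight the droplets should return 10^8 per mL. Mixing halves the phage concentration, giving 0.025 phage per 0.5 pL droplet, so about 2.5% of droplets contain one.

Could such a small volume distort the result? Confinement speeds encounters between phage and cell, but that changes the rise of the curve, and five hours leaves ample time to meet. What matters for the plateau is whether a cell is present at all. At 9 × 10^8 cells/mL after mixing, droplets average only 0.45 bacteria, so just 1 − e^(−0.45), or 36%, contain a host. Phages in the rest have nothing to lyse, however long they wait.

The plateau will therefore be about 0.9% above background, and the simple Poisson conversion will give roughly 3.6 × 10^7 per mL, nearly threefold too low. Replicates will agree, because they share the same bias. To recover the true titer, divide the positive fraction by 0.36 before converting, or use droplets of about 5 pL, of which 99% will contain a host.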